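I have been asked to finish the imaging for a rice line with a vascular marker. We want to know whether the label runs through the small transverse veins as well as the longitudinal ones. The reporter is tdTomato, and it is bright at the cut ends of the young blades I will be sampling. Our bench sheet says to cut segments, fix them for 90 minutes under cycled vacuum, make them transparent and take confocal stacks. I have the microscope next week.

Is there any reason to depart from the sheet? Rice blades can come out of ClearSee transparent but with little fluorescence when the fixation does not suit the protein. That would concern me with mClover3, which needs a scraped surface and three hours in fixative. It would also concern me with mNeonGreen, which neither scraping nor an overnight fix preserves well enough. In those cases, a dark transverse vein might simply have lost its signal.

This line carries tdTomato, though. As with mTurquoise2 and mKOκ, 90 minutes under cycled vacuum is enough for it, and that is what we already do. I have no reason to scrape or to lengthen the fixation, so I will follow the routine.

1. I will make 4% formaldehyde from paraformaldehyde that morning and include 0.1% Silwet L-77.
2. I will cut 5 mm lengths of blade directly into it, with wild type in a separate tube as my usual background control.
3. I will pull and release the vacuum five times, then hold the tubes under vacuum at room temperature for the full 90 minutes, breaking and restoring it every 15 minutes.
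4. I will rinse the pieces in PBS twice, for a minute each time.
5. I will move them to ClearSee, which is 10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v. They will rock gently at room temperature, with a change of solution on day two.
6. These are young leaves, so I will mount them after four days and collect stacks through both kinds of vein, using identical settings for the wild type.

Then I can score each transverse vein for signal above the wild-type background at the same depth. If I fix on Thursday and change the solution on Saturday, the samples will be ready on Monday.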